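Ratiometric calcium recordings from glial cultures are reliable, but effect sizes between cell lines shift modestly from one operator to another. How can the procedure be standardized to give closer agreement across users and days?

Have each operator run all lines side by side, and express effects relative to a same-day control. Modest variation is normal, so a short shared protocol should suffice.

1. Fix the passage range, serum lot, seeding density and time since feeding.
2. Standardize loading, for example 2 µM fura-2 AM for 30 minutes at room temperature, then 20 minutes of de-esterification. Stagger coverslips to keep timings equal.
3. Use single-use agonist aliquots and fixed flow, bath volume and temperature.
4. Save one acquisition preset and analyse blind with one script.

To locate any remaining difference, have two operators record from the same plating and swap loaded coverslips. A shift that follows the loader implicates preparation, while one that follows the recorder suggests delivery or field selection. Include day and operator as blocking factors in the analysis.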